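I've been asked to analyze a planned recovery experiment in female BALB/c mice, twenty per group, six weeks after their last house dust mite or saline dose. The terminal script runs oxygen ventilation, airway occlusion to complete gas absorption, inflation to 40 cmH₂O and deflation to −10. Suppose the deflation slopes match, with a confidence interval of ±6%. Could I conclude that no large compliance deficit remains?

I'd be arguing from a lack of difference, which is risky if a test covers part of a range from an uncontrolled starting state. Real differences can vanish that way. Soon after mite exposure, oscillometry shows only about 3% and partial loops about 6% when the full-range deficit is about 35%, probably because a set pressure leaves lungs holding unequal amounts of air. A null from either would tell me little.

For that to happen here, there would have to be air present at the start, or some range left out. This script absorbs the gas and then covers the whole curve, so it already measures the quantity in which the deficit appears.

I'll read the interval in the ordinary way, and report that full-range compliance at six weeks is within about 6% of controls.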